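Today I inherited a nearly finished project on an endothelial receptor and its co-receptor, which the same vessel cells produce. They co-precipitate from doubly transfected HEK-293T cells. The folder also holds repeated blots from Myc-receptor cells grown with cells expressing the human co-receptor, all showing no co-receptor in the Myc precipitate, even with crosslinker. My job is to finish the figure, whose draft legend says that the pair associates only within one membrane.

Before accepting that legend, I should ask what the receptor cells were missing. In a vessel they would have co-receptor too. If the receptor needs its own copy to hold a neighbour's, every one of these blots would be blank, however carefully repeated.

So I need receptor-plus-co-receptor cells facing co-receptor cells, with the two copies distinguishable. I will put the mouse orthologue in with the receptor and transfect the human one only into the neighbours. A human-specific antibody becomes my readout. HEK-293T cells are human, though, so I must check for endogenous protein and switch to cytoplasmic tags if it interferes.

I will mix a day after transfection and precipitate two days later, with the old mix alongside. Human signal per recovered receptor has to beat both empty-vector neighbours and lysates pooled afterwards, and omitting receptor must leave a clean lane.

I don't know how common this requirement is, as the evidence is slim. A band only in the new mix would overturn the legend without proving direct binding. Two blanks would justify only "not detected between cells under these conditions".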